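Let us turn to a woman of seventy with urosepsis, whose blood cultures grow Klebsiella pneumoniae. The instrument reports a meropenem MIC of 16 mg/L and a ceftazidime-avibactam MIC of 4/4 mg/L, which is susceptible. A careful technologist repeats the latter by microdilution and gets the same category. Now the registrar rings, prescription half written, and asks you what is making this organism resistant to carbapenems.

Many of you will reason that avibactam cannot inhibit metallo-β-lactamases, the combination worked, and so there is no such enzyme. But think about where it worked. Test broth may contain only about 0.02 mM zinc, and that seems insufficient for some strains with perfectly good NDM or VIM to look resistant. Our technologist may simply have met the same shortage twice.

So tell the registrar that KPC, an OXA-48-like enzyme, or porin loss with ESBL or AmpC leads the differential, and that a metalloenzyme is "less likely, not excluded". Then comes the step that matters most. Recommend a lateral flow test or PCR covering NDM, VIM and IMP before she starts the drug.

Suppose PCR finds NDM. Warn the team at once that the susceptible result cannot be trusted. Is zinc the culprit? You don't know yet, because the gene might be truncated. First see whether the isolate destroys meropenem and whether EDTA stops it, remembering that an accompanying KPC could hide that inhibition.

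Might she respond despite an active enzyme? Infected tissue can be short of zinc too, so that question remains unsettled.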